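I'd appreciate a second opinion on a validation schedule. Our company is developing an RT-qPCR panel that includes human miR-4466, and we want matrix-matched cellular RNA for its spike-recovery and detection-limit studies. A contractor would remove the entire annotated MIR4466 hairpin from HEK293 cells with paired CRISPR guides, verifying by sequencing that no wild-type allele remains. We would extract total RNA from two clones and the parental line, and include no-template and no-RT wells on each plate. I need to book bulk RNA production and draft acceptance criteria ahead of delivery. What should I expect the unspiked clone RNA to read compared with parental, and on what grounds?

Deleting the whole hairpin should eliminate everything made from that locus, and sequencing two clones makes a surviving allele unlikely. Your control wells should reveal reagent background and DNA-derived signal. But a blank result also requires that what the assay detects in parental cells actually comes from MIR4466.

That is the part I doubt. This is one of the later, high-numbered annotations, and its mature sequence is only about 18 nucleotides long and almost entirely G and C. A sequence that short and simple is hard to assign to one origin. Similar stretches occur in abundant RNAs, particularly the GC-rich parts of ribosomal RNA and its precursor, and miRNA assays have little sequence with which to tell such fragments apart. Even slight cross-detection could swamp whatever the hairpin contributes. I can't identify the actual source from here, but I have no firm grounds for believing that the annotated locus supplies most of the signal in HEK293.

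Such background would survive the deletion and require both RNA and reverse transcription. Both clones could therefore agree and read strongly positive while the no-template and no-RT wells stayed clean. That would obscure low spikes and invalidate a detection limit that assumed an analyte-free matrix.

My expectation is that unspiked clone RNA will read close to parental, with little or no reduction. I consider that more likely than not, though it is an inference from the nature of the sequence, and results differ between labs on whether such microRNA signals survive deletion of the annotated gene. Hold the bulk booking until you have run small preparations from both clones against parental at equal input with your actual assay, and leave "undetected" out of the acceptance criteria meanwhile. If the signal persists, define recovery above the measured baseline and establish the detection limit in a surrogate matrix you have shown to be negative.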